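Dear student,

It is easy to see cells acidifying their medium, with respiration blocked and energy demand driven up, and call it all glycolysis. Yet cells given no sugar still register some acidification, probably because it is overestimated or has another source. Counting everything can exaggerate their glycolytic capacity.

Something similar happens when fat cells are isolated in albumin. It survives washing, and the protein assay counts it with the cells' own scanty protein, so gels get less sample than intended. In each case a sum is mistaken for one of its terms. Now consider your plan.

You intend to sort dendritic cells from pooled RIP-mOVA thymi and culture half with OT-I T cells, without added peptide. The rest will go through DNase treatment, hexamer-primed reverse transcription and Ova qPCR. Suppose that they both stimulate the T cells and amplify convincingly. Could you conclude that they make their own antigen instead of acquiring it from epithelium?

Your qPCR value is also a sum, and an overlooked term would swell it. Sense Ova RNA corresponds to the glycolytic acid or the cellular protein, while antisense RNA, which hexamers copy too, would be the surplus. You could reject antigen transfer because of RNA that encodes no ovalbumin. Unlike albumin, it cannot be left out of a buffer, so you must measure it.

That outcome would leave the antigen's source open. RIP-mOVA reads positive across several antigen-presenting subsets, possibly because of antisense, whereas RIP-OVAhi does so only in mature medullary epithelium. Neither their promoter nor chimeras tracing tolerance to stroma tell you which cells hold which strand.

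Set aside RNA for separate reactions with the reverse primer for sense, the forward primer for antisense, and no primer for background. Quantify with standard curves, and validate by in situ hybridisation with cell markers. Claim transfer only if cells lacking sense transcript still stimulate your T cells.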